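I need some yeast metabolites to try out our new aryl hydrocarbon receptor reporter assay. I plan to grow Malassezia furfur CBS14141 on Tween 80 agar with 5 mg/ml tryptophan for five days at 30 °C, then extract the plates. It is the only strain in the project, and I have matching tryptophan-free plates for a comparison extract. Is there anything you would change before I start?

Your plan is suitable. Tween 80 agar causes trouble when isolates are compared by colour: at up to 0.5 mg/ml tryptophan, CBS14141 looks weak there despite browning on peptone-free modified Dixon or minimal agar. You are using 5 mg/ml to collect active material, and under your conditions this strain does yield receptor-activating metabolites. No isolate is being judged by its appearance, so there is no reason to switch media. Grow the plates for five days as planned, extract both sets in the same way, and compare them in the reporter assay.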